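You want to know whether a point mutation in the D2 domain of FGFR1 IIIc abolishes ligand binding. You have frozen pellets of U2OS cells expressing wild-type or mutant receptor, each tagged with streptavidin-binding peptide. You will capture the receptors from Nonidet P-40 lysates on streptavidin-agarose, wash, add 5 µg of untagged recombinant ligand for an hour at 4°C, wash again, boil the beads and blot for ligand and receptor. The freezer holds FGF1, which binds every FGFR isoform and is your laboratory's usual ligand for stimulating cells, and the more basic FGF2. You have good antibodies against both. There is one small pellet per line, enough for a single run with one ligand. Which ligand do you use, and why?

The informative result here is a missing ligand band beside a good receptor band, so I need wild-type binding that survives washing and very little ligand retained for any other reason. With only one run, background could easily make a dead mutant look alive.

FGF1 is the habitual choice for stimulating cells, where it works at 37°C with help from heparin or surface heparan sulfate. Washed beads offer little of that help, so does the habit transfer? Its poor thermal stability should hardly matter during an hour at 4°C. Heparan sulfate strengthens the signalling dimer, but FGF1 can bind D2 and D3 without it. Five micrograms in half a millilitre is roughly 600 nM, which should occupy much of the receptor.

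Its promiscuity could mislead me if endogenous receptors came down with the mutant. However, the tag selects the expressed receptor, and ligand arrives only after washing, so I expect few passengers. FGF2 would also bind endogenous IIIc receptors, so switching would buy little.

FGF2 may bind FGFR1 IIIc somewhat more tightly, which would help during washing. Its greater basicity makes me wonder about background, but what do I actually know about either protein on this support? Net charge is a weak predictor of sticking to streptavidin on nearly uncharged agarose. FGF1's good record in cell stimulation says nothing about it either, since those experiments involve no beads.

Deduction stops there. Going by what has been found experimentally in this type of assay, the troublesome ligand tends to be FGF1, which can bind streptavidin-agarose strongly on its own. FGF2 can be recovered in a receptor-dependent way. I have no mechanism for the difference, and the evidence is too slight to cover every resin. Such background would put ligand in the mutant lane whatever the mutation does, and a control run in parallel would warn me only after the pellets were gone.

I would therefore use FGF2, washing with buffer containing 0.3% Nonidet P-40 and then PBS. I would blot both ligands after a mock pull-down on bare resin the day before, and repeat the FGF2 blank beside the real samples. I am fairly confident in this choice. If receptor recovery is similar and only the mutant falls to the blank, I would read that as a severe binding defect.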